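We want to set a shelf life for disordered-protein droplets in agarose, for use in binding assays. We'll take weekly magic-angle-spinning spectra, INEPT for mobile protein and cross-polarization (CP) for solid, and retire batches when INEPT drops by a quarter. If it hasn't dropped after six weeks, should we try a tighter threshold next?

Any threshold here rests on a reading that responds to behaviour as well as quantity, so livelier material looks more plentiful. Birdsong researchers meet this when playback sets finches hopping, and brain activity from movement gets counted as hearing.

In your case, faster chains give more INEPT apiece, so a partly solid batch could pass even a tight threshold. Over weeks, INEPT can strengthen and sharpen despite solid building up, probably because the leftover liquid tumbles faster.

Not every lab sees this, so run a pilot batch, checking linewidths and transverse relaxation times. Record both spectra from packing, as solid can appear within hours. Chart them separately, since INEPT may climb after CP stalls. Then base shelf life on how much CP growth your assay tolerates.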